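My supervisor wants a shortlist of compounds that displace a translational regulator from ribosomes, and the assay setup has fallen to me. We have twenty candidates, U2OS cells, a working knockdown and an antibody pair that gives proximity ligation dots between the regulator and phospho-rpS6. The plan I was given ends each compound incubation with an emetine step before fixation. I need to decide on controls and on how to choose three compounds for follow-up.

Before testing any candidate, I must show that the final inhibitor step leaves the association intact. Emetine stalls ribosomes irreversibly, but a regulator that needs active translation can still leave. The drug can lower the dots and raise phosphorylated eIF2α, which signals arrested initiation. I could end up looking for displacement of a protein that is already largely gone.

My order of work is as follows.

1. I will replace emetine with a 15-minute pulse of cycloheximide at 100 µg/ml and 37 °C, followed by prompt fixation. I expect no gain over untreated cells.
2. I will prepare vehicle cells to define full signal and knockdown cells to define background.
3. Separate wells will receive puromycin or 200 µg/ml cycloheximide for one hour. A marked fall in both would support translation dependence and show me what disruption looks like.
4. From parallel wells, I will blot eIF2α and rpS6, each in phosphorylated and total form, along with the regulator.
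5. Using dots per cell, I will work out retention as (treated − background)/(vehicle − background).
6. The pulse passes if retention is around one with baseline eIF2α phosphorylation. If it fails, I will make it briefer or weaker, or just fix directly.
7. I will check by sucrose gradient that the regulator travels with polysomes after the pulse and shifts away after puromycin.

Only then will I rank compounds by loss of background-corrected signal. Leading candidates get the same blots, since lowering phospho-rpS6 or shutting down initiation could mimic specific displacement.

I am borrowing conditions established for just one protein, so the pilot is necessary. Phospho-eIF2α is a warning sign with no proven causal role here. A very short emetine pulse might work, but it would have to pass the same checks.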